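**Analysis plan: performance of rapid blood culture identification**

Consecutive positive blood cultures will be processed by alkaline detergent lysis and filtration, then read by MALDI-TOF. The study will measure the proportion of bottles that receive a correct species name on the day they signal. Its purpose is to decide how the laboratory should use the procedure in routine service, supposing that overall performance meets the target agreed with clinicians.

Performance will be reported by species, because a good overall rate conceals specific failures. With BacT/ALERT broth, Brij 97/CAPS and Vitek MS, most species identify, but *Cutibacterium acnes* does not, even with formic acid, and *Neisseria meningitidis* often fails in seeded bottles. Both identify from colonies.

Untreated broth from every positive bottle will be subcultured when direct processing begins. Anaerobic plates will be included, and suspected meningococci will be handled in a biosafety cabinet. Colonies will be read on the same instrument and database after 18–48 hours, or later for slow-growing *C. acnes*.

For each species, the identification rate will be the number of correct direct results divided by all bottles yielding that species on subculture. Direct blanks will remain in the denominator.

Results differ between labs, so both species will also be checked locally in a few seeded bottles containing blood, reported separately. Their colonies are expected to identify. Routine service will use direct identification with a parallel subculture on every bottle, and will rely on colonies for any species that only colonies identify correctly.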